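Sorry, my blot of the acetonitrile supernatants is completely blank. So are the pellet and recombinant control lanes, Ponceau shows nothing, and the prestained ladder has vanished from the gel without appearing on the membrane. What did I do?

Most likely the transfer ran backwards, with either the membrane on the wrong side of the gel or the cassette or leads reversed. The ladder left the gel, so current flowed, but the proteins went into the filter paper and buffer. This blot therefore says nothing about your extraction or antibodies.

If you still have the papers, look for ladder colour. Dye on the paper behind the gel points to reversal, while dye beyond the membrane means the proteins passed through. That could happen with PVDF that was not wetted in methanol. Simple overtransfer is less likely, because the larger markers usually remain.

Run a fresh gel and stack from the negative side: sponge, paper, gel, membrane, paper, sponge. The membrane must face the positive electrode, usually red. Wet PVDF in methanol for 30 seconds, then equilibrate it in transfer buffer. Nitrocellulose needs only buffer. For small proteins, use a 0.2 µm membrane and Tris-glycine with 20% methanol, at 100 V for 45 to 60 minutes in a cooled tank.

Before using more sample, transfer just ladder with a membrane on each side of the gel, which shows the direction immediately.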